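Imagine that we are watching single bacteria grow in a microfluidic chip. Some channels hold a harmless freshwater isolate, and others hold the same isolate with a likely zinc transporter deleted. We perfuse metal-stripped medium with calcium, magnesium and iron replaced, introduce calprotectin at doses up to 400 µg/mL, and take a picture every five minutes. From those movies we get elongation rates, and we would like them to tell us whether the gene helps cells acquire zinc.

Now, what belongs in the syringe? You might think that the leaner the medium, the sharper the test. But this protein grabs manganese too. A cell with excellent zinc transport still slows down when it has no manganese, so you could film both strains grinding to a halt and wrongly dismiss the gene. Tracking more cells won't fix that.

Put 25 µM manganese in the feed at every dose of your main experiment, and put in no zinc. Why that amount? The heterodimer weighs about 24 kilodaltons and binds one manganese, so 400 µg/mL soaks up roughly 17 µM. Some manganese stays available, and growth now depends on scavenging zinc.

Scale each strain's elongation rate to its rate in the same feed without protein. An uptake mutant should slow more than its parent and catch up when you include 25 µM zinc. Feeds with zinc alone and with neither metal complete your controls.

Be aware that labs disagree on how well this works. Test manganese tolerance and dosing in your own chip first.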